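How much of an additive can I use before it joins the experiment? I've been reading about TCEP, a protective reducing agent that at millimolar levels can make a healthy succinate transporter look dead. It probably binds through acidic groups resembling those of the vastly outnumbered substrate, though acidification may contribute.

Then there is iodixanol, which makes cell-laden gels easier to see through. Stirred into collagen before setting, it blocks fibril assembly well below the dose that the optics require. The chemistry differs, but each time a helper supplied in bulk alters the process it was meant to assist.

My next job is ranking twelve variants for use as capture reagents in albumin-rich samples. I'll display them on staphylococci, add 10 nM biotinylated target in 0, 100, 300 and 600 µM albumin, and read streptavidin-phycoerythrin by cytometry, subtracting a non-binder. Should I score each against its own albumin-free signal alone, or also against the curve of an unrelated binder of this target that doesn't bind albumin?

Albumin is my bulk additive, and target capture corresponds to transport or gelling. From my reading I'd have guessed at suppression, but this assay has its own quirk: concentrated albumin can increase binders' signals while non-binders stay put. The evidence is slim, and crowding and reduced loss of target to plastic are only guesses. Still, a variant that keeps its whole starting signal might be partly blocked, and I'd pass it.

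I'll take the second option, since subtracting the non-binder can't remove a rise that it never shows. The unrelated binder goes through the entire series. After correcting for background and display level, I'll divide each signal by its albumin-free value, then divide each variant's ratio by the reference's. Values near one mean similar tolerance. This correction is unvalidated, so I'll match target occupancy where possible and check it with a second reference.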